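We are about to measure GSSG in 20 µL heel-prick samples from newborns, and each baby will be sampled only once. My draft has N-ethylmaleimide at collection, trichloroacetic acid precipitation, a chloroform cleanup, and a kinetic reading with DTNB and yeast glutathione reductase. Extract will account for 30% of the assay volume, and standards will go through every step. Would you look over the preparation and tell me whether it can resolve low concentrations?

Replace the chloroform before collecting anything. With that much extract, expect it to cut the reductase rate by more than half. Dichloromethane still costs about half, and ethyl acetate costs most of it. Your processed standards keep the calibration accurate but cannot lift weak signals above the blank. Instead, give each supernatant three two-minute extractions with five volumes of 1-octanol, spinning and discarding the upper phase each time. Roughly 95% of the rate survives, and nothing needs evaporating. Beforehand, confirm that your lowest processed standard reaches three times the blank rate.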